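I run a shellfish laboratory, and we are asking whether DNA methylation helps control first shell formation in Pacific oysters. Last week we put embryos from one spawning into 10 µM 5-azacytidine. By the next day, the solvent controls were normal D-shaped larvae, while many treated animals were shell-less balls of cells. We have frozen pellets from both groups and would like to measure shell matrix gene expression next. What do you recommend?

A quick expression comparison would credit methylation with changes that poisoning alone could produce. In some invertebrate embryos, 5-azacytidine derails development without detectably demethylating anything, and related analogs vary just as unpredictably among species.

Check your pellets' DNA, then set up at least three fresh, independent crosses. Divide each among matched solvent controls, lower azacytidine doses, zebularine at 10, 25, 50 and 100 µM, and about 5 µM GSK-3484862, a non-nucleoside whose suitability for oysters you must establish.

Record cleavage, gastrulation and survival, distinguishing disorganized balls from small, properly patterned larvae. Obtain the methylated fraction of CpG calls by shallow enzymatic methyl sequencing with conversion controls. Keep the lowest dose that consistently reduces this fraction yet permits gastrulation and a recognizable body plan.

The reduction may be just a few percent. From the control-minus-treated differences, take the mean d and standard deviation s, and budget 8(s/d)² + 2 crosses for roughly 80% power.

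In that experiment, verify global loss and check whether responding shell genes normally carry methylation. Causation needs separate support, such as DNMT1 disruption.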